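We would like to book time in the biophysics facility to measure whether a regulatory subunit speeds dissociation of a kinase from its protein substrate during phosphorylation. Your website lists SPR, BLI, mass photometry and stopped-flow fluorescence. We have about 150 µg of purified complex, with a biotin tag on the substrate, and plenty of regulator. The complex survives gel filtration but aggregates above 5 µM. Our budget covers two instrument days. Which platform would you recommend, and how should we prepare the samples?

I'd book BLI for both days. You can capture the complex through the biotinylated substrate on streptavidin sensors and watch kinase leave under several conditions in parallel. Each measurement uses a fresh sensor, so you needn't regenerate the complex. Loading at 20 to 50 nM takes roughly 1 µg per well for a 100 kDa complex, so you have enough and will be far below the aggregation limit.

To prepare the samples:

- Remove free biotin and aggregates by gel filtration, keep the complex below 5 µM, and spin it before use.
- Exchange the regulator into the assay buffer, for example 25 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl2, 0.5 mM TCEP and 0.02% Tween-20. Add 0.1% BSA for the run.
- Bring fresh, neutralized ATP, ADP and AMPPNP, plus biotinylated substrate alone if you have it.

On day one, find the lowest loading that gives a clear signal. Keep loading and baseline brief, then dip into buffer, 1 mM ATP, regulator, or both. Dilute the complex just before loading so that it doesn't dissociate in the plate. On day two, run a threefold regulator series, roughly 10 nM to 10 µM, with ATP in triplicate, and compare ADP and AMPPNP to test whether phosphorylation is required. Fit the decays and plot rate against regulator concentration.

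The main pitfall is that regulator binding adds signal and can mask kinase loss. Subtract matched reference sensors, ideally carrying substrate alone, and confirm release beforehand with a streptavidin bead pulldown and blot. That pilot will also give you the timescale.

If ATP alone releases most of the kinase quickly in the pilot, purification may have removed bound ADP, bypassing a step the regulator could control. Try preincubating with 10 µM ADP and 10 mM MgCl2 for about 15 minutes, then adding 100 µM ATP at 16 °C. This should help only if ADP departure is the slow, regulated step. If it slows release and the regulator restores it, keep ADP in the BLI wells and use the lower ATP concentration.

If release still finishes within a few seconds, stopped-flow is better, although it needs a fluorescent reporter and more protein. SPR is preferable if the kinase is too small for a clear BLI signal or rebinding is a problem. Mass photometry is useful for checking stoichiometry and whether the regulator stays on the released kinase, but is less suited to measuring rates.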